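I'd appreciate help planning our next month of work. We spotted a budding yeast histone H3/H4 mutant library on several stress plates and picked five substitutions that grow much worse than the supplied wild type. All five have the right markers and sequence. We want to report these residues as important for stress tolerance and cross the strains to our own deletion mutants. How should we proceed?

Hits like these arise from everything a stock carries, including secondary mutations and changes in ploidy. A stock that has become diploid keeps its markers and still mates, so measure DNA content by flow cytometry beside known haploids and diploids before crossing.

Most importantly, integrate each allele into a fresh haploid, recreate the library's histone gene arrangement, and build a wild-type control identically. Test several independent isolates with and without stress, because even strong phenotypes can vanish or worsen. Credit a residue only when the defect recurs and segregates with the allele.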